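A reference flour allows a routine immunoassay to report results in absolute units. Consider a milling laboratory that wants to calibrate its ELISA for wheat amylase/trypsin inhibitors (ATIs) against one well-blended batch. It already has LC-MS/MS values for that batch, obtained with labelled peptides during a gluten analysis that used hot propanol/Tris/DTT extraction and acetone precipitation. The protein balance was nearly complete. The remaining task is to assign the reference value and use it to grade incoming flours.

Any error in the assigned value passes into every later result, so the extraction behind it must be examined first. A gluten workflow will probably understate total ATI relative to mild ammonium bicarbonate. The deficit falls mainly on the dimeric inhibitors 0.19 and 0.53 and on the amylase/subtilisin inhibitor WASI, while CM types are recovered similarly. An ELISA directed at 0.19 is therefore especially exposed.

The protein balance offers little reassurance, because ATIs form only a few percent of it. Labelled peptides likewise cannot correct for incomplete solubilisation, precipitation or digestion, any of which may contribute.

To assign the value, weigh replicate 50 mg portions. Treat each twice with 0.5 mL of 50 mM ammonium bicarbonate at pH 7.8, allowing 30 minutes at room temperature each time. Evaporate the combined supernatants under vacuum and reconstitute in equal volumes of 1-propanol and Tris buffer at pH 8.5. Add labelled peptides, then reduce, alkylate, dry and digest overnight with trypsin before LC-MS/MS.

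Examine each peptide assignment manually, using durum flour as a near-negative control for 0.19, CM1 and CM17. Under absolute calibration, 0.19 is the molar difference between peptides shared with 0.53 and a peptide unique to 0.53. Each content follows from this equation:

ATI (mg/g) = nanomoles in the whole extract × molecular mass (kDa) / flour mass (mg).

The advantage of bicarbonate has not been seen consistently across laboratories. Verify it by processing further portions through the gluten workflow and comparing individual ATIs. Analysis of the acetone supernatant and re-extracted residue helps to trace any deficit.

Finally, assign the mean for the inhibitors that the antibody recognises, and prepare the reference and incoming flours identically for ELISA. State the extraction alongside the value, since it may be incomplete, and validate separately before applying the calibration to processed foods.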